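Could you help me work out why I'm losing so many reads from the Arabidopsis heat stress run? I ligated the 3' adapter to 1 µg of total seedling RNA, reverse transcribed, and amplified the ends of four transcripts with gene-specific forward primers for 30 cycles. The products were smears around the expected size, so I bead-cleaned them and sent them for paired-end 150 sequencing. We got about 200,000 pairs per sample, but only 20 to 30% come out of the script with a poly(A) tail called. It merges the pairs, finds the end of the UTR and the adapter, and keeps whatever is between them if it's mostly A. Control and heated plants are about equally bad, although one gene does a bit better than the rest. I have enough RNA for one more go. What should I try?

My best bet is the merging step, so save the RNA and reanalyse first. Pairs overlapping only in poly(A) merge badly, longer products won't overlap at all, and quality collapses after long homopolymers. Your better gene may simply have its primer nearest the tail.

Count the reads surviving each step and inspect 50 rejects. If merging is the bottleneck, identify the gene from the forward read and call the tail from the adapter-side read, where it appears as T's. Turn off quality trimming and record tails that outrun the read as minimum lengths. Your current calls probably favour short tails, which could hide a heat effect.

If reads merge but fail the UTR match, suspect alternative poly(A) sites, which are very common in Arabidopsis. Align to the genomic region and call the untemplated bases, allowing terminal U's and adapter mismatches. Adapter joined within the gene without a tail suggests broken RNA, while unrelated sequence indicates mispriming.

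Only those last two call for new libraries. For mispriming, try nested PCR on leftover cDNA, with primers 50 to 80 nt upstream of the main poly(A) site. For breakage, check RNA integrity before ligating again. If the tails are simply too long to read, send the existing amplicons for PacBio HiFi.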